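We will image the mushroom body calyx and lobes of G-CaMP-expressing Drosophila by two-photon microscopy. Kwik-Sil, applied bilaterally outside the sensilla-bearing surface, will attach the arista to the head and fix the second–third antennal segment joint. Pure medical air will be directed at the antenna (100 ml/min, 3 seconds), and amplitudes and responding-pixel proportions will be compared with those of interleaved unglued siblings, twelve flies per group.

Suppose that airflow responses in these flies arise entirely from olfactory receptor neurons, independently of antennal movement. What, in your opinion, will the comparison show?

Let's trace the signal under our supposition. Air reaches the sensilla on the third antennal segment, olfactory receptor neurons change their firing, and projection neurons carry that to the Kenyon cells in the calyx and on into the lobes. Fixing the arista and the second–third segment joint stops the rotation that drives Johnston's organ. Our pathway doesn't need that rotation, so the glue would have to affect it some other way.

Could we be covering or injuring the sensilla? That would lower responses and look like a need for movement. But we're placing the glue outside the sensilla-bearing surface, and a large loss would require it to spread over a substantial part of that surface, or to damage the nerve passing through the joint. Kwik-Sil is a viscous, fast-setting silicone that cures with little heat and without releasing acetic acid, so chemical injury is unlikely, and gross spreading would be visible under the dissecting scope. An odour pulse at the end of each recording would confirm that the pathway still works.

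We might also wonder whether fixing the antenna shelters it from the stream. We'd have to bury the exposed face against the head or build a wall of glue in front of it to make much difference. With small dabs and a near-natural position, three seconds at 100 ml/min should exchange the air around the sensilla many times over.

So we should expect the glued flies to keep their airflow responses in both calyx and lobes, with amplitudes and responding-pixel proportions similar to those of their unglued siblings. Twelve flies per group won't establish exact equality, but we should see clear responses and overlapping distributions. A marked drop in glued flies that still respond to odour would count against our supposition and point to antennal movement.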